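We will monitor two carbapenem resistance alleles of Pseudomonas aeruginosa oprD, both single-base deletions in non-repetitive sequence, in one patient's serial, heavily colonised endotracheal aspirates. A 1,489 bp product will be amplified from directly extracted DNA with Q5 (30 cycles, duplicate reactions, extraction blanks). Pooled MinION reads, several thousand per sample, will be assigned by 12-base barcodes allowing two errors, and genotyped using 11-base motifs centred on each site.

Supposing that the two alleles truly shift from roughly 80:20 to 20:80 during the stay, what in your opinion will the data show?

Let's follow one oprD molecule from the airway to the read count. It starts inside a bacterium, or in DNA released from one. We extract directly, so there is no culture step in which one allele could outgrow the other. DNA from dead cells could make our signal lag, but secretions are continually cleared and suctioned. Old DNA would have to rival that from a heavy, living population to hide this reversal, so we expect at most some blurring between closely spaced samples.

Now our molecule enters the PCR, with plenty of companions, so chance sampling is minor. Its competitor is essentially the same length and sequence, and Q5 has little reason to favour either. An incomplete copy might finish on the other allele, giving a chimera with both deletions or neither. Those would probably be a minority, and we can count them separately. Even a modest constant amplification bias would leave the shift visible.

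Finally it passes through the pore, where the basecaller may drop a base and mimic a deletion. That would be serious in a homopolymer, but our sites are non-repetitive. A false call needs just the right error within an otherwise matching 11-base motif, which should happen in roughly a few percent of reads at most. Most errors simply leave the read unassigned. The motifs may be recovered at slightly different rates, and occasional barcodes may be misread, but with well-separated barcodes these effects are tiny beside a sixteenfold change in the allele ratio.

We should therefore see a clear reversal, from about 80:20 to about 20:80 among assigned reads, perhaps pulled a few points towards the middle. With thousands of reads, counting error is only around one percentage point. We will lose some reads and see a small background of apparent wild-type or double-deletion molecules, but the change in dominant allele should be unmistakable.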